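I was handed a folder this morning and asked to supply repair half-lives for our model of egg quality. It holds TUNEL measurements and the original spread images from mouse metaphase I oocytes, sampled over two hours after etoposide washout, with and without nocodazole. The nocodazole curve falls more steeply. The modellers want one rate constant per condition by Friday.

Fitting exponentials would tell the model that removing the spindle accelerates repair. I doubt that, since microtubules bring CIP2A–MDC1–TOPBP1 to the chromosomes. Damaged bivalents also lose their organisation when they recover without microtubules, so my steep curve may track breaks becoming harder to label. Blocked access is only the likely explanation, but the half-life would be unsafe regardless.

Would a strong starting signal reassure me? No, because the change develops during recovery. Nor would normal drug-only spreads, because it takes damage too.

So I'll open the images first and count cruciform bivalents at each time. If they disappear under nocodazole, I'll withhold that constant and report a lower signal that probably reflects reduced labelling. I have no correction factor, and these data can't prove slower repair either. The control curve is usable if its structure holds.

To fill the gap, I'll request comets on undamaged, freshly damaged and recovering oocytes from both conditions, including neutral runs if the model concerns double-strand breaks. For each replicate I'll compute (recovered − undamaged)/(freshly damaged − undamaged), and fit those values instead.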